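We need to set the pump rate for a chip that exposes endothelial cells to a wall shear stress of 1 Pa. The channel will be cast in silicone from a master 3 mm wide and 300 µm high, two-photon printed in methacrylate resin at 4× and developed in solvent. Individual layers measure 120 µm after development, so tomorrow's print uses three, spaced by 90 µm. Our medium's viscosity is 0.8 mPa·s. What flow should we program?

For a wide channel, Q = τwH²/(6μ), where τ is shear stress, w width, H height and μ viscosity. That gives about 3.4 mL/min, but half the height would quadruple the shear, and your height is not yet secure. Overlapping layers can shrink or separate during development, and may need to sit about five times closer than one layer implies. That factor is not established for every resin, so check yours.

1. Print 100 × 100 × 300 µm blocks at spacings of 5 µm and 10–90 µm in tens. Use several exposures that single layers survive, with the master's hatching and substrate preparation.
2. Develop normally, image in profile, and plot height relative to design against spacing.
3. Select the coarsest spacing that dependably gives undistorted blocks near 300 µm. Correct failures with closer layers, since stronger or slower exposure is unlikely to rescue them. Oversized, intact blocks suggest overcuring.
4. Raise scan speed to save time, confirming that blocks survive.
5. Image the master before and after development, then calculate Q from the cast channel's measured height.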